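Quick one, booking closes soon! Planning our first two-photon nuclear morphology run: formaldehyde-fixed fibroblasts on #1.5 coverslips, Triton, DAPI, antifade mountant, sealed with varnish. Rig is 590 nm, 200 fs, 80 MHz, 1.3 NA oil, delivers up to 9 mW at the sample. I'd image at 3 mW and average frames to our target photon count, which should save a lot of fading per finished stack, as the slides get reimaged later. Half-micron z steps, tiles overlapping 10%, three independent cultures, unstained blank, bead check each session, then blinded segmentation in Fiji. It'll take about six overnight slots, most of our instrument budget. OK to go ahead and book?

The 590 nm line catches my eye first, since DAPI is usually excited further into the red. Two photons there are equivalent to about 295 nm, on the short side of its absorption band, so excitation is plausible, provided your filters reject the laser. The blank should reveal ultraviolet-type autofluorescence. Thin cells under oil and #1.5 glass give me little concern about aberration, and half-micron steps are reasonable for overall nuclear shape.

I'm less comfortable with the expected saving in fading. Signal scales with power squared, so 3 mW needs roughly nine times the exposure of 9 mW to collect the same photons. That only protects the dye if bleaching rises more steeply than signal. It often does for dyes under near-infrared pulses, where already excited molecules absorb further photons and are destroyed. But this is DNA-bound DAPI, in antifade, under visible pulses, and I can't assume the same route dominates.

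If bleaching simply follows the number of excitations, both powers cost the same fading per finished stack. If it is cubic, you would bleach roughly a third as much. If an appreciable part is linear, perhaps through a photoproduct absorbing at 590 nm, the longer exposure could be worse. Each frame would look gentler in every case, and neither the beads nor the blank would distinguish them. Meanwhile, you could be spending six nights on scanning that might fit into one or two.

I would make one change before committing the budget: book a short session and compare 3, 6 and 9 mW on fresh fields of a spare slide. Acquire full stacks to the same background-subtracted photon count, measuring the fading with identical low-dose images before and after. Then book for the fastest setting with acceptable fading. I can't say which will win, but I'm fairly sure the saving is too uncertain to stake six slots on.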